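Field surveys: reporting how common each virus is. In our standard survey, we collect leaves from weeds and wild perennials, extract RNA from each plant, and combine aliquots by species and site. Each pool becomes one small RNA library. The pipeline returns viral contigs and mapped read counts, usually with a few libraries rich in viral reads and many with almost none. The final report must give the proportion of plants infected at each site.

Take the virus list from sequencing and the counts from individual RT-PCR.

1. Freeze the remainder of every extract, because counting requires separate plants.
2. List viruses found in any library or earlier local survey, and map all libraries against them. One pool may reveal what another hides.
3. Run RT-PCR for every candidate on every pool, including those without viral reads. This step matters most. Small RNA yield depends on host silencing as well as virus abundance, so a deep library can look negative with every plant infected. Dividing a strong library's reads by its pool size therefore gives no detection limit for other pools.
4. Check primers against your contigs so that local variants amplify. Include positive and negative controls, sequence products to exclude host bands, and re-extract surprising positives to check for contamination.
5. Test each plant in every RT-PCR-positive pool. Report positives divided by plants tested, with a binomial interval.
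6. Where RT-PCR is impossible, label blank pools "not detected by small RNA sequencing; number infected undetermined." Entering zero would understate infection.

Miss rates are poorly established, so record disagreements between the assays for each host.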